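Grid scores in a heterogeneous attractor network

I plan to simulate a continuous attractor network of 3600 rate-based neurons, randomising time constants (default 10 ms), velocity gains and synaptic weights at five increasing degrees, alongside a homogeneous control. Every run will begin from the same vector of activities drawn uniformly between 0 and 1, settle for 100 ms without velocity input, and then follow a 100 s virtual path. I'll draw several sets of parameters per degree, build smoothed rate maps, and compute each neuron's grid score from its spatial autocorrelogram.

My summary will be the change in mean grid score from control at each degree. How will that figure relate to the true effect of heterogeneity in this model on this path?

The grid score was developed for rodent neurons with stable, repeating fields in well-sampled arenas. It relies on adequate coverage, and 100 s is short by recording standards. However, the virtual path can cover ground quickly, the rates lack spiking noise, and every run shares the same path. Coverage would mislead only if too few fields were visited to reveal hexagonal symmetry, which would be obvious in the control maps.

The single starting vector could also matter, because it breaks the symmetry from which the pattern grows. In an attractor network, though, connectivity sets the lattice spacing and geometry, while initial activity mainly selects phase and sometimes orientation. Grid scores are largely insensitive to both. Changing the conclusion would require an unusual, persistent defect, particularly in the control, which is unlikely in a properly tuned network and would be visible. Any unfinished settling occupies little of the 100 s run. Heterogeneous networks may depend more on their start, but each parameter draw pairs that vector with a different landscape, so such accidents largely average out.

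The change in mean grid score should therefore be a fair estimate of heterogeneity's effect in this model on this path, most likely a growing decline with degree. Another initialisation should shift the values slightly without changing that conclusion.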